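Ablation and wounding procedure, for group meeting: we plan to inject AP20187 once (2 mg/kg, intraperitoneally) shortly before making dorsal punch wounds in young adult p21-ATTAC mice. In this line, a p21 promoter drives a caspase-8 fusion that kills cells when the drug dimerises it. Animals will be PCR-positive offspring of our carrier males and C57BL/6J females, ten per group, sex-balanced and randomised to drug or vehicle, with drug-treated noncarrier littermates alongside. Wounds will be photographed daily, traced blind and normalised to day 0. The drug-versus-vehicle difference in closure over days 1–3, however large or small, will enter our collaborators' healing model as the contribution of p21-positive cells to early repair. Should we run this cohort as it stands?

The comparison is well protected against bias. Randomisation and blind tracing cover allocation and scoring, normalisation handles starting wound size, and treated noncarriers should reveal drug effects unrelated to the transgene. The demanding part is the interpretation, because the difference will be taken as the contribution of p21-positive cells even if it is zero. That requires those cells to be largely absent during days 1–3.

Dimeriser ablation is most straightforward when the targets are an established population, such as senescent cells in old tissue, which already contain the caspase fusion when the drug arrives and are replaced slowly. Young, unwounded skin is different. It contains some p21-positive cells, but much of the relevant population is expected to arise in response to the wound, after the injection. Those cells become vulnerable only once they have made enough fusion protein, and any rise in p21 through translation or protein stabilisation need not be mirrored by a promoter-driven transgene.

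Lingering drug might catch the earliest responders, and cells already expressing the fusion might include some that matter. However, a single dose cannot be assumed to keep killing for three days, and nothing stated shows depletion in these wounds. Unchanged closure could thus mean either that the cells are dispensable or that they were never removed, while a clear effect could represent only part of their contribution. Neither the noncarriers nor larger groups would resolve this, and the model would inherit the error.

The cohort should not run as it stands. A small pilot should first compare wound-edge p21-positive cell counts in drug- and vehicle-treated carriers, from several hours after wounding through day 3, with dosing extended past wounding if the single injection falls short. The closure study should then use a schedule shown to sustain depletion, and its result should reach the modellers with the measured depletion attached.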